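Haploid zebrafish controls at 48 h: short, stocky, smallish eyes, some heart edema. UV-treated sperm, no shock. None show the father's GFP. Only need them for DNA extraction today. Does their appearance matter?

No, go ahead and extract. A short, stocky body, small eyes and heart edema are the normal haploid syndrome at 48 h, and the DNA will be fine for PCR or sequencing.

Their appearance also agrees with the missing GFP in suggesting that the UV treatment worked. The GFP evidence is strongest if the father is homozygous and the transgene is normally visible by now. If he is hemizygous, half of any true offspring would be negative anyway, but a completely negative batch of twenty or more is still convincing.

Take live embryos, and leave out any that are disintegrating or look like normal, long diploids. Dechorionate and rinse them to reduce carryover of sperm DNA and debris. Use one embryo per tube if you are genotyping, since each carries a different set of maternal alleles.

For PCR, heat each in 50 µL of 50 mM NaOH at 95 °C for 10 to 20 minutes, cool, add 5 µL of 1 M Tris at pH 8, and use 1 to 2 µL per reaction. For sequencing libraries, use proteinase K and a column or bead cleanup, allowing for somewhat less DNA than from diploids. If the day gets away from you, freeze them with the water removed.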